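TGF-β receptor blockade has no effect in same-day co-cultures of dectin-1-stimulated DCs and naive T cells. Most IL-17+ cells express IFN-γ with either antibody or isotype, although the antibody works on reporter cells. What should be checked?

Check first whether there is any active TGF-β to block during priming. Mostly IFN-γ+ cells in the isotype wells suggest that the signal is already missing. DCs need many hours after dectin-1 stimulation to express integrin αvβ8 and activate latent TGF-β, so T cells added the same day may start differentiating without it.

Compare same-day cultures with DCs from the same donors stimulated for 48 hours and washed. Run each with antibody or isotype, with and without active TGF-β1 at 20 ng/mL. Include 1 to 2 ng/mL too, which is easier to block. If prestimulation lowers the IFN-γ+ share of IL-17+ cells and blockade restores it, timing was the problem. Otherwise, follow the pattern:

- If only added TGF-β works, suspect poor activation by DCs. Check ITGB8 induction and try fresh curdlan. Check IFN-β too, as too little or too much can prevent activation. Culture reporter cells directly with DCs, since activation is local and acid-treated supernatants measure total TGF-β.
- If added TGF-β does little, check for memory contamination by sorting CD45RA+ CCR7+ CD45RO− cells. Then neutralise IL-12, which can override TGF-β, and test the agonist for endotoxin.
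- If added TGF-β works but the antibody cannot reverse it, blockade is incomplete in this setting. Preincubate T cells for an hour and replenish at feeds, or use SB431542 at 5 to 10 µM.

For a quicker indication, stain T cell phospho-SMAD2/3 a few hours after mixing. Keep one serum lot throughout, because serum supplies variable amounts of TGF-β.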